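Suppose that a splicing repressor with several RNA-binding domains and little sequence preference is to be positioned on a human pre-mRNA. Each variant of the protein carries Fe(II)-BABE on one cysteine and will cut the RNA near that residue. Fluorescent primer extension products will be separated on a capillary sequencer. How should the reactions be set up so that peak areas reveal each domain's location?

Purified components alone may not give the clearest peaks. Prepare a parallel reaction containing 9% HeLa nuclear extract, 1 mM ATP and 20 mM creatine phosphate, at identical RNA and conjugate concentrations. The regulator PTB cuts FAS pre-mRNA specifically in this mixture. Limited evidence suggests better contrast too, although a benefit for other systems is unestablished.

Give each condition its own mock-conjugated, cysteine-free control. Normalize traces to invariant peaks, then divide each peak by its control. Adopt extract if cuts stand out reproducibly better, and retain purified components if they are equally clear.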